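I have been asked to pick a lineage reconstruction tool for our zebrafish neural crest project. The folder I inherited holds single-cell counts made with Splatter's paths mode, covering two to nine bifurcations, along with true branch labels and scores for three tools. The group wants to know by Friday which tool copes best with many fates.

I can't rank these yet. Splatter never forces new branches away from old ones, so bigger trees accumulate short-circuits, where non-adjacent segments lie close together. These hurt some tools much more than others, mimicking failure on complex lineages.

For each tree, I'll calculate the fraction of nearest-neighbour edges linking branches without a shared branchpoint, in normalized expression and every embedding. That measure is unvalidated, so I'll also inspect plots coloured by true branch. Then I'll compare tools only at sizes where short-circuits are rare, and see whether the winner holds on a different simulator, checked likewise.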